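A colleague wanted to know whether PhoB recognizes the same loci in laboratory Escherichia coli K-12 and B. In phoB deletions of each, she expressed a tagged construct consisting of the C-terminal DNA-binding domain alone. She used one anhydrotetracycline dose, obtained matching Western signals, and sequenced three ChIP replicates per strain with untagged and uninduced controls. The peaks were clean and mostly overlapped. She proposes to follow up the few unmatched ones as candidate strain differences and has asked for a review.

The construct has no receiver domain, so it lacks the aspartate that the sensor kinase phosphorylates. Its binding therefore cannot depend on how much phosphate each strain's kinase supplies, and her single-dose design is appropriate.

With a full-length, phosphorylation-dependent regulator, matching Western signals would be less reassuring. The phosphorylated fraction can vary about fivefold between strains, concealing shared sites in either one. That situation calls for low and high induction in every strain, interpreted alongside Phos-tag measurements. Here there is no such fraction to measure, and she has already matched abundance.

She should finish in the usual way.

1. Confirm that replicates agree, and use the untagged and uninduced samples to identify background signal.
2. Align the two genomes so that corresponding positions are compared.
3. Apply the same criteria to both strains, for example enrichment above four and an irreproducible discovery rate below 0.05. Sites passing in both are shared.
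4. Plot enrichment in one strain against the other for every site, showing promoter and non-promoter peaks separately.
5. Revisit unmatched sites with a relaxed enrichment threshold, since a narrow miss is weak evidence of a difference.
6. Inspect the remaining candidates for absent genes, insertions or altered promoter sequences.
7. Consult mutant transcriptomes before describing any bound gene as directly regulated, since only a minority may qualify.

Her report should state that these are sites the isolated domain can occupy, which may differ from those used by intact PhoB during phosphate starvation. Laboratories have had mixed results on how phosphorylation changes binding maps, so no single pattern can be assumed. If she later extends her claims to the intact protein, she should check its behavior with a kinase-deficient mutant. The present comparison can go ahead as proposed.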